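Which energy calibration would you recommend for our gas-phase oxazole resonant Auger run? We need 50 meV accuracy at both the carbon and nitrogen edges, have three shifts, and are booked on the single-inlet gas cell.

I'd mix argon into the oxazole through a tee upstream of the inlet, with a leak valve on each branch. Cell potentials can change by more than 50 meV on swapping gases, so the electron reference should be present with the sample.

1. Calibrate photon energy at each edge by absorption, using the lowest vibrational peaks of the carbon monoxide and nitrogen resonances, at 287.40 and about 400.87 eV. These gases can go in separately, since cell potentials don't affect photon energy.
2. Start with 10 to 20 percent argon and fix the binding energy scale on its 3p3/2 line at 15.760 eV. It overlaps oxazole bands, so take a pure spectrum for subtraction.
3. Keep the slits, pass energy and pressure fixed at each edge, record the reference hourly, and always approach photon energies from the same direction.
4. Repeat the absorption reference before leaving each edge.

Allow half a shift for setup, one per edge, and the remainder for repeats. About 30 to 40 meV is realistic, including reference uncertainties.

If a tee isn't allowed, premix in a reservoir, calibrate a sharp oxazole valence feature against argon once, and revisit it off resonance as your secondary standard. On resonance, vibrational intensity is redistributed and even a sharp origin can become unidentifiable. If you need a reference there, overlay resonant and direct spectra at each edge and use the prominent peak of the band that changes least, counting any residual change against your 50 meV.

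Request carbon monoxide approval early. Carbon dioxide, near 290.77 eV, is easier to handle, but its broad peak leaves less margin.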